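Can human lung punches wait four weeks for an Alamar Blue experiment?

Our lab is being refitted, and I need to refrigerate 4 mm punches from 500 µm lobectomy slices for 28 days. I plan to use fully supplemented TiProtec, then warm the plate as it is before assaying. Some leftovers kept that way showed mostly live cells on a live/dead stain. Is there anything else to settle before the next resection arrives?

Yes. For a month in the fridge, make up TiProtec without its two iron chelators, deferoxamine and LK 614. Expect to keep about half of fresh metabolic activity without them, but only around a tenth with them. Your stain cannot reassure you here, because cells can retain intact membranes while their metabolism fails. Chelators may remove iron the tissue needs, although that explanation is unproven.

Rest the slices overnight in culture medium and take a baseline for each donor. Store punches at 4 °C in 500 µL of solution with 1% penicillin/streptomycin, leaving it unchanged throughout. On day 28, give them three hours at 37 °C in that same liquid. Then incubate triplicates for two hours with Alamar Blue in warm, phenol-red-free DMEM/F-12. Percent retained activity is 100 × (stored signal − blank) / (baseline signal − blank).

Support for this advice is limited, so first split spare punches from one slice per donor between the two formulations and compare their recovery at day 28. A two-week trial would mislead you, since they still perform similarly then.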